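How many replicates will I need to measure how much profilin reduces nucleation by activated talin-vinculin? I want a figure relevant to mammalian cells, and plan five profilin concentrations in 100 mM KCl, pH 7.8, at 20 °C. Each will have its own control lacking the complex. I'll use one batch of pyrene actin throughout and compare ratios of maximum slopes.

Best answer: Most people would warn that profilin slows spontaneous assembly by itself, but your matched controls cover that.

What catches my eye is a baseline with one cellular setting and two bench settings. When influences that normally offset each other are separated like this, the activity can vanish before any treatment is applied, and replication cannot measure a reduction from nothing.

At your temperature and pH, the complex stops nucleating detectably by 75 mM KCl. Charge screening is the likely reason, unrelieved by the warmth and lower pH that would probably supply more nuclei. You would be comparing profilin doses against an absent activity, and could conclude that profilin hardly matters, although it greatly reduces this nucleation.

Fix that false-negative baseline before choosing a sample size. Keep 100 mM KCl, but pair it with 37 °C and pH 7.0, where stimulation is strong. Adjust the pH at temperature and pilot actin at 1.5–2.5 µM, going lower if the lag is too short. Verify the complex without profilin in 25 mM KCl, pH 7.8, at 20 °C. Then run perhaps three independent warm pilots, and use their scatter to calculate replication for the smallest reduction you care about.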